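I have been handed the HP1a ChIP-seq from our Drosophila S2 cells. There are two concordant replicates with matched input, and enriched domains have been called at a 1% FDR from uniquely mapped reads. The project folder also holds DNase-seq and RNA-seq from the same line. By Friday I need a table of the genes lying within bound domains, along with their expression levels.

Do these calls need trimming before I annotate them? With an ordinary activator, I would keep only peaks overlapping DNase-sensitive regions. Such a protein occupies open DNA, so its calls in closed chromatin often fail qPCR however good the FDR looks, and they pad the list with false enhancers.

But this is HP1a. It recognizes methylated H3K9 and is a core component of heterochromatin. Closed DNA is where I expect to find it, so inaccessibility gives me no reason to doubt a domain. Intersecting with the DNase file would throw away much of the biology I was asked to describe.

I will therefore proceed normally. I will keep the domains supported by both replicates, remove blacklisted regions, and inspect coverage against input near repeats. Then I will intersect the domains with gene bodies, record the fraction of each gene covered, and attach the expression values. The legend should mention that unique mapping underrepresents repetitive sequence. Every reproducible domain that passes those routine checks goes into the analysis.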